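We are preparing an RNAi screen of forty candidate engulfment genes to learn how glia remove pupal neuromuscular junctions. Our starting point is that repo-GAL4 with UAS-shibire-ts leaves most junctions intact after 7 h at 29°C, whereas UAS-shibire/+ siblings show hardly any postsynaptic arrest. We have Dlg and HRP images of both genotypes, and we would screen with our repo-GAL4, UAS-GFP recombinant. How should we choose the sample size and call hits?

Both decisions depend on how much arrest your driver causes alone. Stocks of repo-GAL4, including GFP recombinants, can stall half or more of junctions without shibire. That could explain most of your starting phenotype and make nearly every hairpin look like a hit. The evidence is narrow and the cause unknown, so measure your own stocks before ordering lines.

1. Set up driver × UAS-shibire, driver × background strain and UAS-shibire × background strain together. Also cross the GFP recombinant and Gliotactin-GAL4 to the background strain.
2. Rear everything at 18°C, and move white prepupae to 29°C in parallel.
3. At 7 h, check developmental landmarks for general delay and examine muscle 4 in segment A3.
4. Record postsynaptic arrest where Dlg encircles boutons continuously without filopodia. Separately record presynaptic arrest where HRP shows two or more distinct, connected boutons, since even UAS-only animals can show some.
5. Compute excess arrest as the experimental proportion minus the larger of the driver-only and UAS-only proportions. Bootstrap whole animals for the confidence interval. This is not the fraction of dismantling that glia perform.
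6. If the driver baseline is high, backcross or switch to a driver with a low measured baseline. With two-thirds of junctions already arrested, no hairpin can add more than a third, however many pupae you dissect.
7. Seek the same shibire effect with an independent, low-baseline driver before committing to the screen.
8. Choose the sample size from your measured baseline, the variation between animals and the smallest excess worth pursuing. Call hits against the driver with a neutral hairpin in each batch, allow for multiple testing, and confirm them with second hairpins.

If you image glial processes, do so at 2-5 h, before most have withdrawn. They can linger in driver-only animals too, so persistence does not validate a hit. Even a confirmed shibire effect would leave open whether glia act by engulfment.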